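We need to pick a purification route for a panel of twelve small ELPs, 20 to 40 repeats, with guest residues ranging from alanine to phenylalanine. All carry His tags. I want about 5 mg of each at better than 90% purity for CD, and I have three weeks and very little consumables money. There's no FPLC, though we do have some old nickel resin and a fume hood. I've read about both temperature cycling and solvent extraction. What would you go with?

I'd use the nickel resin in gravity columns, since one protocol should cover all twelve. Temperature cycling struggles with short ELPs: the alanine ones may not precipitate even in high salt, while the leucine and phenylalanine ones may be hard to redissolve. Solvent extraction is cheap and quick, but may need tuning across such a range.

Strip the resin with EDTA, wash it and recharge with 100 mM nickel sulfate. Spend the first few days taking your most and least hydrophobic constructs right through, since expression is the likeliest bottleneck. Start with 1 L of TB each and 1 to 2 mL of resin. Lyse in 50 mM phosphate, 300 mM NaCl and 10 mM imidazole at pH 8, wash with 20 column volumes at 20 to 30 mM imidazole, and elute at 250 mM. Keep everything cold and check the lysis pellet, because hydrophobic ELPs can end up there. For those, use 8 M urea from lysis onwards, as there is no fold to protect. Run the rest in two batches during week two, stripping the resin between constructs, and keep week three for repeats.

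If anything falls short of 90%, polish the hydrophobic ones with one temperature cycle, using 1 to 2 M NaCl as needed. Short ones, such as a 20-repeat leucine ELP, can stay aggregated on cooling and be lost in the cold spin. Keep those below roughly 0.4 mg/mL, warm them only briefly, and bath sonicate on ice for about 30 minutes before that spin. Not every lab sees this, so try a small portion and check its cold pellet on a gel. For the hydrophilic ones, try ten minutes at 70 to 80 °C, chill thoroughly and spin out the denatured contaminants. If the resin proves useless, switch to solvent extraction, screening isopropanol, butanol and their mixtures with ethyl acetate on small pellets.

Small ELPs run large and stain poorly with Coomassie, which makes purity hard to judge, so use copper or zinc staining too. Dialyse thoroughly into water with a 3.5 kDa membrane or smaller, then freeze-dry. For CD, use 0.1 to 0.2 mg/mL in 10 mM phosphate in a 1 mm cell, as imidazole and chloride obscure the far UV. Measure concentration by A280, or A205 if there is no Trp or Tyr, correcting for phenylalanine.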